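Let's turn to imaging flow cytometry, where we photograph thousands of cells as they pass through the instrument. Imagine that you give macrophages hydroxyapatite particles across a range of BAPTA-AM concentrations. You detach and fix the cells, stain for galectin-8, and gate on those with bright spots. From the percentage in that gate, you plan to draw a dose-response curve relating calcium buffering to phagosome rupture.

You could get a beautifully smooth curve of the wrong thing. To enter your gate, a cell must both suffer damage and recruit galectin-8, and recruitment can rely on a local escape of Ca²⁺. As you raise BAPTA-AM, cells may leave the gate with their phagosomes just as broken. Collecting more events only makes that error more precise.

So add a galectin-3 antibody, because that protein keeps arriving when calcium is chelated. Give it its own spot mask, and analyse all focused single cells, with no galectin-8 gate upstream. At each concentration, subtract mean galectin-3 spots per cell without particles from the mean with particles. Plot that difference for each independent run. Then draw a second curve showing what fraction of those spots carry galectin-8.

If only the second curve falls, suspect lost recruitment. You need that check, since the dependence has not been established for these particles. And remember that galectin-3 mostly sees big lesions. To claim protection, or to say anything about small holes, measure the escape of preloaded dextran.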